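Whenever a blank generates the response you are looking for, a real effect looks smaller. To measure how engineered bacteria capture particles by a surface protein, you might subtract the binding of particles lacking it. But those can be stickier in their own right, probably through sugars, so you underestimate capture.

Similarly, artificial saliva, used to carry product extracts onto cultured mouth cells, can raise an inflammatory signal unaided. The reason is unknown, but the rise can mask a product's effect. Both blanks lack the active ingredient and still act.

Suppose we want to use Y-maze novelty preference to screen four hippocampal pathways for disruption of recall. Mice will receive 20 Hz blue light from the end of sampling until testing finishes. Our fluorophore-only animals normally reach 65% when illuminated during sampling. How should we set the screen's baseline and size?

Our blank lacks opsin but keeps the flashes, and whatever a blank does gets discounted. Light delivers our treatment as saliva delivers the extract. If it removes preference, all four pathways could look irrelevant.

And light spanning the delay and test can indeed drop controls to chance, probably by distraction, while light during sampling preserves their preference. So measure a fresh baseline in tethered, opsin-free mice, comparing both schedules with no light. With an SD of 12, detecting complete loss takes about 11 mice per group from 65%, but 93 from 55%. If your screening schedule gives 50%, choose another task.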